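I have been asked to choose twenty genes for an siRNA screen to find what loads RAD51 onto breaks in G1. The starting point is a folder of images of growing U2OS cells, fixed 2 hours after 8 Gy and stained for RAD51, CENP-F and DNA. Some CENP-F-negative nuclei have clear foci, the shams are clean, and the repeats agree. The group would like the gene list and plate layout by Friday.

Before ordering anything, I need to see whether these foci survive when division is blocked. Cells hit in G2 or mitosis can divide despite the checkpoint, each leaving two damaged G1 daughters. If those supply our signal, any knockdown that slows division will look like a lost RAD51 loader. Neither clean shams nor a short EdU label would warn me.

I'll run sham and irradiated cultures, each with vehicle or nocodazole from 1 hour before exposure through fixation. Starting around 50 ng/mL, I'll find the lowest concentration at which shams collect mitoses without anaphases or telophases. EdU stays in throughout so I can drop S-phase cells, along with mitotic cells and those with doubled DNA content. Then I'll score about 200 G1 nuclei per set in three experiments and subtract each matching sham.

If the response persists, I'll screen on that remaining signal with the block in place. If it vanishes while S/G2 cells still form foci, it was probably inherited, and we should rethink the screen before buying it.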